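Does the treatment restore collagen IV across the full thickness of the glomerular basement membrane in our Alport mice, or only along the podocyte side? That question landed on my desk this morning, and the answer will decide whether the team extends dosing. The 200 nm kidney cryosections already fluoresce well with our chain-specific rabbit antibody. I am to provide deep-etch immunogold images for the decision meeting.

Nearly empty images from a quick run could be misread as failed restoration. Bulky gold secondaries may miss matrix-bound primaries that fluorescent secondaries readily reach. After the rabbit antibody, I will apply unconjugated goat anti-rabbit as a bridge, wash, and detect it with gold anti-goat, keeping goat serum out of the blocker. This should offer the gold more reachable sites. Evidence across targets is thin, so I will first check healthy kidney with bridged, ordinary two-layer and no-primary labeling. Only once normal matrix labels well will I interpret gaps in treated mice.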